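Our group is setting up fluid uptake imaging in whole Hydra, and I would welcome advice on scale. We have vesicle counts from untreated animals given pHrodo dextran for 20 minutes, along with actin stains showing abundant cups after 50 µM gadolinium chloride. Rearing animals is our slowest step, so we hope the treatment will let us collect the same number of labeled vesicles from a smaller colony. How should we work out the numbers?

Budget as many treated animals as you would controls. Divide your target vesicle count by the untreated yield per animal, using intact animals and the same imaged area.

Although gadolinium markedly enriches cups, it produces no detectable increase in filled macropinosomes at your dose and pulse length. A cup is only an intermediate, and one that stalls or collapses adds to your stain without adding a vesicle. Poor acidification could also keep pHrodo dim, and nobody has settled which explanation applies. Either way, halving the animals would roughly halve the vesicles you can count.

The evidence argues against a large gain but is too thin to exclude a small one. To check, run at least three independent preparations with about ten animals per condition. Pulse both groups together with 5 µg/ml pHrodo dextran, wash, relax in 2% urethane and image at once, since urethane is cytotoxic. Analyze animals as nested within preparations, and scale down only if filled vesicles increase. If the readouts still disagree, try a pH-insensitive dextran and film it with actin, sampling well within a cup's two-minute life.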